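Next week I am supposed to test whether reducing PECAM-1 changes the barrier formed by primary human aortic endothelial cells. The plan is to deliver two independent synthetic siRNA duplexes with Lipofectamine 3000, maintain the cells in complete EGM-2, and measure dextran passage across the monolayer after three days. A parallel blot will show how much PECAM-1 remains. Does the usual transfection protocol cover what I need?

These cells and this reagent do bring one problem to mind. When the cargo is a CMV plasmid, they make very little of the encoded protein, and the remedy is to keep MRT67307 in the medium through the first day. But my cargo is synthetic siRNA. It acts in the cytoplasm on the cell's own mRNA, and there is no transgene whose expression needs raising. A kinase inhibitor would add another variable to my barrier assay with no established benefit.

So the ordinary drug-free protocol fits. I will prepare the complexes according to the manufacturer's siRNA instructions, leaving out the P3000 reagent, and use a concentration in the recommended range. Each targeting duplex gets its own wells, alongside a non-targeting duplex at the same concentration and a reagent-only control.

On day three I will confirm that the monolayers are confluent, measure dextran passage, and blot the parallel wells. Agreement between the two duplexes will make an off-target explanation less likely. I will book the plate reader and run the knockdown as planned.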